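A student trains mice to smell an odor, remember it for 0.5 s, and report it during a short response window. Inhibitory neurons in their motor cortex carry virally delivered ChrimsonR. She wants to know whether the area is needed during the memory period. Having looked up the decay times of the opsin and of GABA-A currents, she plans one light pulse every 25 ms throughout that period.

Cortical firing can remain suppressed much longer than these decay times imply.

Question 1: How could her schedule mislead her?

Inhibition may persist into the response window, making impaired responding look like impaired memory.

Question 2: What should she try instead?

She should try 2 ms, 2 mW pulses spaced 100 ms apart, which can be enough for full silencing.

Question 3: How does she settle the spacing?

Support for that value is slim, so she should record spikes at several spacings in awake mice and choose the widest giving near-total suppression with quick recovery.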